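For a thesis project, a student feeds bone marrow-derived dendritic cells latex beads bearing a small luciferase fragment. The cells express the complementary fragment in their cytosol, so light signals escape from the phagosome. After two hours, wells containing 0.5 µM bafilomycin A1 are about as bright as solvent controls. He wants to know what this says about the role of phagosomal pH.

Question 1. How much can he conclude today?

He can suggest that strong acidification is not required. Even a high dose may let phagosomes turn mildly acidic, and that could suffice for escape. This has not been seen consistently across laboratories, so he needs to test his own cultures.

Question 2. Which experiments would justify going further?

He should track internalised, matched pHrodo beads over both hours in untreated, solvent and inhibited cells. The quantity (inhibited signal − initial signal)/(solvent signal − initial signal) estimates the response that remains. He should then repeat the escape assay with an added ammonium chloride group, using the smallest concentration that holds pHrodo flat and never washing it out. He must also confirm that the base spares the luciferase readout, and titrate cargo to learn his detection limit.

Question 3. How should he interpret the outcomes?

Escape under both agents, with neutralisation confirmed, makes acidification dispensable within that limit. Inhibition by both would support a requirement. Inhibition by the base alone suggests that mild acidity may matter, without proving it, because ammonium chloride also swells compartments and changes trafficking.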